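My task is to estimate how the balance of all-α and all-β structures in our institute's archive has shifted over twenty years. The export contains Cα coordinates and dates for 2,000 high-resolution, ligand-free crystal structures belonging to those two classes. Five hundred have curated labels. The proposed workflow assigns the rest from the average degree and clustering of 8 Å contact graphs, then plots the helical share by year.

I must sweep the contact radius before assigning anything. With 8 Å graphs the classes look much alike, and the resulting mislabelling could flatten a real trend. The same averages should pull apart around 5.5 Å, apparently because helical turns still form triangles there and sheets seldom do. Going down to 5.0 Å strips out those contacts too.

I will cover 5.0 to 8.5 Å, using 0.1 Å increments over the first ångström and leaving backbone links in. Each graph gives me k = 2 × links/residues and C, the average fraction of a residue's neighbour pairs that are themselves linked. Using part of the curated set, I will fit a logistic regression per radius and pick the best. Families kept out of that choice will give me an error rate for each class.

Only then will I label the archive and plot yearly shares, allowing for those errors. I will state the range of radii that worked and redraw the trend across it. If mixed folds are added later, this classifier cannot count them.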